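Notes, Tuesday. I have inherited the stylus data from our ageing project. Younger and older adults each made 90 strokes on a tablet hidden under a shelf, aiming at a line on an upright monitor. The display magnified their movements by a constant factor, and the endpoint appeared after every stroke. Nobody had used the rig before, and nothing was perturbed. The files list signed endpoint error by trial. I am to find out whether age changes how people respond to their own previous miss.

The usual rate is −b1 from e[t+1] − e[t] = b0 + b1·e[t], but my biggest decision is which trials go in. Everyone had to discover the magnification, so the first errors will tend to be large and on one side. Those points would dominate the fit and pull the rate down. If older adults simply began with a worse guess, I could mistake that for weaker correction. A constant-rate state-space model would not automatically rescue me, since the same errors would drive it.

I need each person's steady state, so I will do this for every file:

1. I will fit an intercept-only robust regression with bisquare weights to the last ten signed errors.
2. I will record the 95% interval width for that mean, 2·t(0.975, n−1)·SE, where n is the number of trials in the window.
3. I will add the preceding trial and refit, repeating until all 90 are included.
4. I will keep the window with the narrowest interval. Stable trials tend to tighten it, while learning trials widen it.
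5. Inside that window, I will robustly regress error change on current error, with an intercept.
6. I will report −b1, its confidence interval and the trials used.

The search returns a window even for someone who never settled, so I must plot each series with the window marked and confirm that the errors there are flat and near zero. Very short windows deserve suspicion. Support for this rule comes mainly from simulations, so I will also check that starting somewhat later gives a similar rate.

Finally, the rate is roughly one minus the lag-one autocorrelation, so independent noise gives about one with no correction at all. I will compare it with rates from shuffled steady-state errors and describe it as an index, without claiming a literal fraction corrected.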